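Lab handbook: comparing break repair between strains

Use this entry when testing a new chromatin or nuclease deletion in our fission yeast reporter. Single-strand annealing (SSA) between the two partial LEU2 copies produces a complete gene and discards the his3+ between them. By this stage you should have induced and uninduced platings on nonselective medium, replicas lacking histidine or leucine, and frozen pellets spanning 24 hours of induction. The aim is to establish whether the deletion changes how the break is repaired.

1. Enter His− Leu− colonies as unassigned. A colony can contain the SSA product without growing on the replica, even after extended incubation. Calling these colonies end joining can understate SSA by the whole class, and replication will not expose the error.

2. Recover at least 10–20 per strain from the nonselective plate and sequence their junctions, including parental and Leu+ controls. This step matters most, because it identifies the product directly. Score intact LEU2 with the intervening DNA gone as SSA. Score end joining only from an observed junction, and leave failed amplifications unresolved.

3. Calculate f, the fraction of tested double negatives carrying the SSA product. SSA among survivors equals (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. Attach a binomial interval to f. A dozen clones that are all SSA still leave room for roughly a quarter of the class to be something else, so sequence more if minor pathways matter.

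4. Measure cutting in the pellets by qPCR across the break site, relative to an uncut locus. A strain that cuts slowly can make product late even when repair is normal.

5. Run qPCR across the rebuilt junction at the same times, dividing by each strain's 24-hour value. This gives timing without relying on marker expression. Read it beside the cutting curve, because normalization does not cancel slow cutting.

6. Present survival, timing and junction type separately. Fewer survivors and late product with normal junctions support inefficient or delayed SSA, and do not imply more end joining.

7. Restreak confirmed SSA clones without leucine and incubate longer. Eventual growth suggests a lag or reversible silencing, although the cause has not been established.

The evidence behind this precaution is narrow, and some strains may yield real end-joining products. Measure f for each, and keep the plate counts if sequence and phenotype agree.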